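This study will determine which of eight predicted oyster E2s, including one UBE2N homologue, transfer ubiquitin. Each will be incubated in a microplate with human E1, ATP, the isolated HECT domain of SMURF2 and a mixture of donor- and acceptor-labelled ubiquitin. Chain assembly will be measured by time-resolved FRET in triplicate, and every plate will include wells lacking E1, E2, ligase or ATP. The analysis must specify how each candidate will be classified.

Signal above the E2-free wells will be taken to show only dependence on the candidate preparation. Those wells lack its binding surface and impurities as well as its catalytic activity, whichever instrument reads them. A truncated HECT ligase can assemble chains with a variant incapable of carrying ubiquitin. Because the evidence is limited to human HUWE1 with Leishmania components, we will treat this as a risk for SMURF2 and test for it.

Charging will be assessed first, by gel. Reactions will contain 300 nM E1, 2.5 µM candidate, 20 µM ubiquitin and 5 mM ATP, and will run for up to ten minutes at room temperature. Ligase and partners will be excluded, since partners can reduce the thioester signal. A positive result is a shifted E2 band lost on reduction. Negative candidates will be retested with a second E1.

The primary comparison will be between each wild type and its catalytic cysteine-to-alanine mutant, at equal concentration on the same plate. Mutants will be purified separately and checked for folding. E2-free wells will define background.

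Each pair will also be tested with a compatible RING ligase for one hour at 30 °C, with 100 nM E1, 2.5 µM E2, 1 µM ligase, 100 µM ubiquitin and 5 mM ATP. The UBE2N homologue will be assayed with and without its variant partner for both ligases. Gels will be examined for monoubiquitination, which FRET between ubiquitins can miss, and for free chains including di-ubiquitin.

Candidates yielding no product will be listed as having no transfer detected, because they may require a partner, a primed substrate or another ligase. Those whose mutants also give product will be listed as unresolved, and follow-up will begin with new preparations or full-length ligase. A candidate will be classified as transferring ubiquitin only when it charges and gives product under conditions where its mutant remains at background.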